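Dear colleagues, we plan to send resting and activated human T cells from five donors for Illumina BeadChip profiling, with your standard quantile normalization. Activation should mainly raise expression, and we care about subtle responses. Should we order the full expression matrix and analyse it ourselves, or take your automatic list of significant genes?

Your comparison has many more increases than decreases, yet our processing gives all samples identical distributions. Squeezing unequal things into one mould probably distorts the parts that were equal. Here, genes indifferent to activation could shift slightly in every donor, and our list would call them regulated.

Affymetrix data can retain enough intensity-dependent skew after RMA to explain most modest hits. We can only suspect the same of BeadChips, so take the matrix and check before testing. Plot log2 difference against mean intensity, between conditions and for each array against probe means trimmed 25% per tail.

If the trend departs from zero, omit controls and prune the probes with the highest rank variance across all arrays, re-ranking through four equal rounds until 5,000 remain. Fit each array's lowess curve to these, with span 0.25, and subtract it from all probes. The plots should then be level, which you should confirm before running your paired tests.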